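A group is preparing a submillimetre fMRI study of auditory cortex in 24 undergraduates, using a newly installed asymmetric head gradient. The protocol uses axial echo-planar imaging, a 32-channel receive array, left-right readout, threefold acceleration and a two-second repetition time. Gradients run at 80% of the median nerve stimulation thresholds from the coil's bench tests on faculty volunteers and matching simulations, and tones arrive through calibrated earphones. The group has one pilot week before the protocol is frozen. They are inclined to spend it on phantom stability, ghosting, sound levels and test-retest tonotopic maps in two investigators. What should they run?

The proposed pilot covers the scanner well, but it says little about whether the intended participants can tolerate the sequence. Running at 80% of a stimulation threshold protects most people only if that threshold represents them and individual variation is modest. Here the reference is a median from faculty volunteers. If thresholds vary with a standard deviation of 15 to 20%, roughly one person in six to ten would feel stimulation even in that same population.

Undergraduates may differ further. In an asymmetric head coil, the induced electric field depends on head size and on how far the shoulders allow the head to enter, while nerve excitability may also vary with age. The direction of any shift is uncertain, and simulations that match the faculty results do not establish it. A sustained left-right readout could cause tingling or twitching around the forehead and nose, bringing movement, distraction and withdrawals. Two motivated investigators could easily miss this, and lowering the gradients after the freeze would alter echo spacing, distortion and the pitch of the scanner noise.

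Other concerns are already reasonably covered. Asymmetric coils produce additional concomitant fields, but a failure to compensate for them should appear as shifts or ghosting in the phantom images. Threefold acceleration is ordinary for a 32-channel array, and its noise cost will show in the stability measurements. Sound levels and repeated tonotopic maps will reveal serious masking of the tones.

The group should keep those checks but give about two days, early in the week and under ethics approval, to roughly ten undergraduates of varied build. Each should be positioned as in the study and experience the actual readout, stepped up to the planned amplitude, reporting any sensation before attempting a full run. If stimulation appears, the readout should be slowed to comfortably below the lowest onset, with sound levels and tonotopic maps then acquired at that final setting.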